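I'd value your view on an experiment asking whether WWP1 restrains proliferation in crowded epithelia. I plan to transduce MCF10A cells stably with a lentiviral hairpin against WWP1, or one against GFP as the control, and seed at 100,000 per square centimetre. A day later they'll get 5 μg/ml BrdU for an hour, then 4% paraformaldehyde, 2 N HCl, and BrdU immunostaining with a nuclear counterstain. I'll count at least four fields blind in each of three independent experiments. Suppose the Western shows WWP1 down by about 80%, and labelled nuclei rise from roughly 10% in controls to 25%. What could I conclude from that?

The hairpin can do more than remove WWP1, since its seed sequence may repress other transcripts. The GFP hairpin controls for transduction and hairpin expression but has a different seed, and the Western cannot reveal other targets. To explain this result, unintended silencing would have to raise labelling 2.5-fold in a crowded culture. Nonspecific hairpin effects more often impair growth, making this the less likely explanation, although one sequence cannot exclude it.

The staining steps are less troubling. An hour of BrdU at about 16 µM is too brief to alter cycling appreciably. Acid can weaken the nuclear counterstain, but it would have to hide about 60% of nuclei selectively in the knockdown wells to create this difference, which would be conspicuous.

Seeding also matters, because poorer attachment could leave knockdown cells less crowded. At 100,000 per square centimetre, MCF10A cells should be at or near confluence, and one day allows little divergence through growth. The existing images will show whether nuclei per area and coverage are comparable.

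With comparable density, the result would show about 2.5 times as many cells in S phase after WWP1 knockdown, supporting the reading that WWP1 restrains proliferation in crowded MCF10A cultures. A second hairpin or a resistant WWP1 rescue is needed to make the gene assignment firm. Claiming a role specific to contact inhibition would also require showing that the difference shrinks in sparse cultures.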